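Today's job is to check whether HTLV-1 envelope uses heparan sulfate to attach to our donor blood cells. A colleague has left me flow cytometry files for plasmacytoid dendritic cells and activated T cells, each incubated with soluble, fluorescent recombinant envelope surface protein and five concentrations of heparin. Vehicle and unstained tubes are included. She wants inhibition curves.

I would hesitate to call heparin an inhibitor if the stimulus were intact infected cells or their virus-bearing matrix, where it may promote adhesion. These tubes contained soluble protein, with no matrix to shelter it or to be bridged to a cell, so ordinary competition applies.

I will subtract the unstained median fluorescence from every tube, divide each heparin value by the same donor's corrected vehicle value, and plot that fraction against concentration for each cell type. I can read a dose-dependent decline in the usual way, as consistent with attachment through heparan sulfate.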